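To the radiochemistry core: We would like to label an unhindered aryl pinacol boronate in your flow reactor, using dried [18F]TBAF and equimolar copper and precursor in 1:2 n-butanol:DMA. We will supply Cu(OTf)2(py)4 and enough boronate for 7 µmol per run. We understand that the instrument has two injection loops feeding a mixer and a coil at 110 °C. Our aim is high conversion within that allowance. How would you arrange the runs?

Thank you for the details. With three reactive ingredients and two inlets, some pair has to travel together. That pair gets time to interact, while the remaining ingredient arrives just before heating. Whenever a reaction is sensitive to what forms beforehand, this plumbing decision becomes a chemical one.

The convenient arrangement puts both nonradioactive ingredients in one loop and fluoride in the other. In a vial, however, copper does better when it spends time with fluoride first, probably because they form a complex that eases aryl transfer from boron. Conversion at your loading can be about twice as high. Support for this is limited to one substrate, and we can't assume it applies in flow. If it does, the convenient arrangement would make your precursor allowance look too small.

We propose to pre-stir copper and fluoride off the instrument. We will dissolve the dried [18F]TBAF in 200 µL n-butanol, add about 4.9 mg of copper complex in 100 µL DMA, and stir for 5 minutes at room temperature before filling the first loop. The second will hold your boronate in 300 µL DMA. Equal flow rates preserve the solvent ratio, and we will begin with 10 minutes in the coil. Replicates with copper moved to the boronate loop should show whether the pre-stir helps, and we will do those before asking you for more precursor.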